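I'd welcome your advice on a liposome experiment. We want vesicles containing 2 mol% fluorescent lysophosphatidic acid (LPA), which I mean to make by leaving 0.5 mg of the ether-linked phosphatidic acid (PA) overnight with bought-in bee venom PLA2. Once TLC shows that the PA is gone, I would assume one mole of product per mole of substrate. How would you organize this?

Drop the mole-for-mole assumption, because this digest can also yield something that runs as monoglyceride, which even 32P labelling would miss. Set your 2 mol% from a phosphate assay on isolated LPA.

First run a small digest and an enzyme-free twin on TLC in 60:40:1 hexane/diethyl ether/acetic acid. Add a monoglyceride lane at the lowest load that would matter in your vesicles, and make sure primuline reveals it off the origin. If neither sample matches it, scale up. If both do, troubleshoot the PA and your handling. If just the digest does, purify the whole batch before making liposomes.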